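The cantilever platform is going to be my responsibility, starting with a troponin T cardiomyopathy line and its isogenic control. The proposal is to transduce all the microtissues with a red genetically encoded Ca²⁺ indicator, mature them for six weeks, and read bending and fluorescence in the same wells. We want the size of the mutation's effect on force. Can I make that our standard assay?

I can't yet assume the indicator leaves force alone. In PLN p.Arg14del tissues of one background, about a month of GCaMP6f partly corrects the weakness, probably by buffering Ca²⁺. My mutation and sensor are different, so that is a reason to check. With every well labelled, I would never see a distortion.

I'll split both genotypes three ways across independent batches: untransduced, dose-matched empty virus and indicator. Instrument, age, pacing and external Ca²⁺ stay the same.

For each condition I'll calculate R, mean mutant force over mean control force, and then I = R(indicator) / R(empty virus). For a weak mutant, a value above one means masking. I'll look at absolute forces too, since weaker controls could also lift the ratio. The confidence interval will come from the genotype-by-virus interaction on log force, adjusted for batch.

Labelled wells qualify for force measurements only if empty virus barely changes R and the interval excludes a shift we would care about. Until then, I'll report force from untransduced wells and image a separate set.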